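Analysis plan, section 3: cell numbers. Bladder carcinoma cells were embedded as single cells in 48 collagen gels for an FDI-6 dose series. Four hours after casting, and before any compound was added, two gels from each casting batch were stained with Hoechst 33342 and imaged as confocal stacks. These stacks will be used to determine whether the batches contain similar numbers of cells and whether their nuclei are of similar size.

We will segment nuclei in three dimensions from the Hoechst channel and count each as one cell. That equivalence can fail after a treatment that disturbs mitosis or nuclear integrity. Days of exposure to concentrated FDI-6, for example, can leave cells with fragmented or undetectable nuclei, and cells must then be defined from a whole-cell stain. These gels were imaged before dosing, so the compound cannot have affected their nuclei, and ordinary nuclear segmentation is appropriate.

Detection thresholds will be set against background at matching depths. Touching nuclei will be split by watershed, and one rule for objects crossing the stack boundary will apply throughout. An analyst blinded to batch will count a sample of fields by hand to check the segmentation.

For each gel, we will report cell density as the number of nuclei divided by the imaged volume, together with median nuclear volume. Batches will be compared with the gel as the unit of replication. The counting method for the later, treated gels will be chosen separately after inspecting pilot images.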